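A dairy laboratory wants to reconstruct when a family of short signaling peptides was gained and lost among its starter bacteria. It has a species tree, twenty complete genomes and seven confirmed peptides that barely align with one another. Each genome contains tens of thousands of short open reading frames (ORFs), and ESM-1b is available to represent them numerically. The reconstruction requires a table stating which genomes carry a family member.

Every missed peptide can become a false loss on the tree, so we derive the search by asking how a member gets missed.

The model assigns a vector hⱼ to each of a peptide's L residues. Their mean, x = (1/L)Σhⱼ, has both a direction and a magnitude. For a query q at angle θ to x,

‖q − x‖² = (‖q‖ − ‖x‖)² + 2‖q‖‖x‖(1 − cos θ).

Euclidean distance thus responds to magnitude and angle, whereas cosine sees only angle. Setting both magnitudes to one leaves 2(1 − cos θ), so normalizing gives exactly the cosine ranking.

Now suppose each of N unrelated ORFs has probability p of outscoring the true relative. Its expected rank is 1 + Np. If p were one in a thousand, it would sit near first among 300 ORFs but near thirtieth among 30,000. Any discarded information that would have lowered p becomes costly at genome scale. Cosine can indeed fail for all queries together, so its empty shortlist cannot establish a loss.

That magnitude carries the useful information is plausible but unproven, and experience differs between laboratories. The procedure therefore includes its own test.

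1. Collect ORFs spanning 30–150 residues from all six frames, bypassing gene callers.
2. Compute unscaled mean embeddings for these and the complete query peptides.
3. Sort ascending by ‖q − x‖ or by Manhattan distance, Σ|qᵢ − xᵢ|, which also retains magnitude.
4. Require known members to find each other within five ranks at full genomic N, with self-matches removed. Accept another metric or scaling only if it does at least as well.
5. Graph each query's 50 lowest distances, seeking ORFs repeatedly in the top two and followed by a gap.
6. Weed out false hits using the family's leader features, composition and neighboring genes. Search separately for any conserved exporter, which can betray a missed peptide.

Record nondetection only once step 4 passes. Code genomes with an unexplained exporter as unknown, then fit gains and losses.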